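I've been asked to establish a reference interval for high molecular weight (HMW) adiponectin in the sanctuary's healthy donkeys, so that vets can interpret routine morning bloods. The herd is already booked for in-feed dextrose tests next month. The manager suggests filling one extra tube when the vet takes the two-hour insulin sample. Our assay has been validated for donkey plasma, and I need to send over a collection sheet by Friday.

What will this interval be compared against? Resting bloods, so I need to build it from resting bloods. In horses and ponies, a dextrose meal pushes HMW adiponectin up by something like a fifth to a half in two hours, although total adiponectin hardly moves. If donkeys do likewise, the manager's tube would set my limits too high and make healthy patients look deficient.

My sheet will say to remove all forage and concentrates for at least three hours, fill the adiponectin tube along with baseline insulin and glucose, and only then offer the bucket. The vet returns at two hours for insulin and glucose. That is worth the second needle.

I can't assume the horse response carries over, so I'll also measure two-hour HMW in some donkeys. I'll subtract each one's pre-meal value and run a Wilcoxon signed-rank test on the differences. I won't turn that into a conversion factor, given how much individual horses vary. The published interval will specify pre-meal sampling.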